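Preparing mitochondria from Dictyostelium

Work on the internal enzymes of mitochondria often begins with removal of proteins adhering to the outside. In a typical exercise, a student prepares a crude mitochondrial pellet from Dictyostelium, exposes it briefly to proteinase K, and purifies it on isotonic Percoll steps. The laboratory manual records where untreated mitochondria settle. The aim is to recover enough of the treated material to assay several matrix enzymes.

Bands form where particles meet a layer too dense to enter. A mitochondrion with foreign membrane attached travels as one particle, lighter than the organelle alone. Proteolysis can therefore lower the band without breaking the mitochondria, most likely by cutting this buoyant material loose. Collecting at the recorded position may then miss most of the sample.

In Acanthamoeba, the move is from the 25%/35% boundary to 35%/50%. Those three layers start near 1.07, 1.08 and 1.10 g/mL, so a slight gain in density suffices. The mechanism remains an inference, and Dictyostelium may shift less or stay put.

To find out, divide the preparation and digest only one part. Stop the reaction by chilling and adding PMSF to 0.5 mM, then wash. Run both parts on matching gradients with a dense bottom step, such as 50% Percoll, for 60 minutes at about 42,000 g and 4 °C. Harvest the usual boundary and the one beneath it separately. Choose between them using mitochondrial and contaminant markers, and test intactness by protease protection.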